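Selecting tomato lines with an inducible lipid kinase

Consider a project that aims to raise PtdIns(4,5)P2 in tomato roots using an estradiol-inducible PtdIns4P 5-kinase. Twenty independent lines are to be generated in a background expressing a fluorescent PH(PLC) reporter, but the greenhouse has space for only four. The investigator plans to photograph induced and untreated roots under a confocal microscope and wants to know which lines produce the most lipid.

Selection should begin with direct lipid measurement. In Arabidopsis, induced human PIP5K shifts seedling PtdInsP massively toward PtdInsP2, yet PH(PLC)-CITRINE remains cytosolic in roots. Whether tomato behaves likewise is an open question, so a lack of recruitment cannot justify discarding a line.

Start from the Arabidopsis protocol, adjusting the amount of tissue for the larger plant. It uses three replicates of three six-day-old seedlings for both induced and mock treatments. Each sample receives 10 µCi of ³²P-orthophosphate for about 20 hours. Lipids are then extracted and separated by thin-layer chromatography, and PtdInsP and PtdInsP2 are quantified by phosphorimaging.

To learn whether microscopy can save work, image the reporter and measure lipids in a single batch, at the same dose and time, preferably extracting from excised roots. Include a weaker line as well as a strong one. If recruitment follows the lipids in both, imaging is an acceptable prescreen. Otherwise, give the four greenhouse places to the lines with the greatest measured shift.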